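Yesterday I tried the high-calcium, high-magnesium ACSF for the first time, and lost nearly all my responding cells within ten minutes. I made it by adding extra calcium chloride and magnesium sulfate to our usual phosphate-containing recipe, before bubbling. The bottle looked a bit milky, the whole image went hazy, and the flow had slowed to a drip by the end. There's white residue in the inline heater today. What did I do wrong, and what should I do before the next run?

You almost certainly precipitated calcium phosphate and carbonate, because unbubbled ACSF is alkaline. That clouded the image and clogged the heater, probably starving the slice of oxygen.

1. Flush the heater with dilute citric acid or vinegar, if the manufacturer allows, then rinse thoroughly with distilled water. Clean the chamber and objective, replace clogged tubing, and confirm normal flow.
2. Remake the ACSF without phosphate, using magnesium chloride instead of sulfate.
3. Bubble with carbogen for 15 to 20 minutes, then add calcium slowly while stirring. Check osmolarity, confirm pH 7.3 to 7.4, and make sure a bubbled sample stays clear at recording temperature.

Use a fresh slice. High divalents raise spike threshold, so even with clear solution you may need more stimulus current.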